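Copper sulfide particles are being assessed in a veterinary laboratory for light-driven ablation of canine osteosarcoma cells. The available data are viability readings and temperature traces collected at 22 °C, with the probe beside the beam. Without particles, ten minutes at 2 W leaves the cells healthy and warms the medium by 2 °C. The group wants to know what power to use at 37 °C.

Most people would add the rise to 37 °C and calculate equivalent minutes at 43 °C. Below 43 °C, this dose is t × 0.25^(43 − T), so ten minutes at 39 °C gives an apparently harmless 0.04 minutes.

However, the probe reports on medium outside the beam, whereas viability reflects conditions at the cells. Suppose that, for a fixed exposure time, their temperature is

T = T₀ + kP,

where T₀ is the starting temperature, P is power and k is the unknown local warming per watt. If damage begins at temperature D, the highest tolerable power is (D − T₀)/k. Dividing the cool limit by the warm limit cancels k:

P₂₂/P₃₇ = (D − 22)/(D − 37).

For D between 41 and 45 °C, this ratio runs from 19/4 to 23/8, or roughly five to three. The bulk reading never enters it. If 2 W was near the cool limit, the warm limit is around 0.4–0.7 W, so plan on 2 W causing damage.

This model is plausible but unproven, and experimental support is narrow. Use it to set the search range:

1. Begin near a tenth of the old power, beneath the predicted limit. Test particle-free cells at 0, 0.2, 0.4, 0.6, 0.8 and 1 W at 37 °C, with the final plate, volume, heater and duration.
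2. At 24 hours, calculate viability as (exposed signal − blank)/(control signal − blank), using a metabolic assay and unirradiated controls warmed equally long. Add counts and a death stain, because cells may simply be missing.
3. Stay below the earliest decline in your most sensitive line, requiring perhaps 90% viability across three experiments.
4. Establish a nontoxic particle concentration separately, load the cells and rinse.
5. Confirm that, among untreated, laser-only, particle-only and combined wells, only the last lose viability.

Report starting temperature and power per beam area. The resulting limit applies to these cultures and does not transfer to a dog's tissue.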